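An immunoblot is meant to show whether a protein is present, usually as a band at its predicted size. The junction protein claudin-23, however, can appear several times larger in colon cells, probably because assemblies of it survive the detergent. Trimming the membrane to the predicted region throws the evidence away.

In computational drug screening, receptor models are often kept only if they hold a reference compound as the crystal structure does. Yet a model with an unusual pose can screen best, possibly because its pocket suits other compounds. In both cases, an expectation drawn from familiar examples removes a good candidate before it is tested.

**Worked case**

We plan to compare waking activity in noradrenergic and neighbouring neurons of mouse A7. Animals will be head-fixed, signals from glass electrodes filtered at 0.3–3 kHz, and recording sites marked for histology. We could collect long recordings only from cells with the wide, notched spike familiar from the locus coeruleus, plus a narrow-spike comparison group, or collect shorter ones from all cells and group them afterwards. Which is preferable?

The first design lets a borrowed template decide which cells are ever studied, so exceptions could never reveal themselves. The width limit corresponds to the trimmed membrane, and the notch to the obligatory pose. In rat A7, putative noradrenergic spikes are often smooth and overlap others in duration. If mice are similar, we would describe a subset and mistake it for the population.

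The second design is safer, because it allows sorting by proportion. In rats, the better marker is a trough delayed relative to the first phase. Average each unit's spikes, peak upward, and divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Values above about 1.7 identify rat candidates, but the mouse boundary must be found afresh. Plot the ratios blind to firing behaviour, and split them only if there is a gap. Require candidates to lie among tyrosine hydroxylase-positive neurons, and label some cells juxtacellularly, including unnotched ones, to test the assignment.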